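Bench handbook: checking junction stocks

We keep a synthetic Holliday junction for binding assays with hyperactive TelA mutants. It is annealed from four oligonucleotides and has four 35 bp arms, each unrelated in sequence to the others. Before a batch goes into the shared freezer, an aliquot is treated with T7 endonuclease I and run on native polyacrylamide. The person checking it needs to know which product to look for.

A hasty prediction based on the name TelA would put the main band at 35 bp, half the correct size. Single arms can dominate when hyperactive TelA mutants make junctions at inverted repeats, including repeats with an asymmetric centre. This stock is annealed with four unrelated arms, so it is an ordinary asymmetric junction and the usual two-strand model applies.

1. Predict a product near 70 bp. Cutting two opposing strands releases two duplexes with two arms each, and both cleavage directions give the same size here.
2. Load an untreated aliquot. This locates the intact junction and reveals incomplete assemblies that could be confused with products.
3. Digest a second aliquot under the usual mild conditions, because prolonged treatment can degrade the products.
4. Run both beside a duplex ladder. Use it to size the products only, since branched DNA migrates anomalously.
5. Accept the batch if the untreated sample is mainly one slow species that digestion converts to the expected duplex. That is how a correctly assembled stock should behave.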